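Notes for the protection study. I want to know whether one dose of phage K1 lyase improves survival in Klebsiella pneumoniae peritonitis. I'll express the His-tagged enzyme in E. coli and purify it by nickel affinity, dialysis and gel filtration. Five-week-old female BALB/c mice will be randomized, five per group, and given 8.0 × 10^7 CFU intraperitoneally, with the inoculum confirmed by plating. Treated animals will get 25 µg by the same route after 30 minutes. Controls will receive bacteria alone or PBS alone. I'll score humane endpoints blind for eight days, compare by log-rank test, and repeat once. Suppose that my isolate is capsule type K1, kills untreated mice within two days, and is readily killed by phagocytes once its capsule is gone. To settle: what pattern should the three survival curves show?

Your first possible loss is the enzyme itself, which could stay in the insoluble pellet, precipitate during dialysis or elute as inactive aggregate. Gel filtration should separate out aggregates, and phage depolymerases are generally stable, so dosing from the soluble peak makes serious loss unlikely. A quick spot test on your isolate will confirm activity.

Endotoxin can travel with the protein through all three steps, and it or the foreign protein might stimulate innate defences. To explain survival, however, that stimulus would have to reverse an overwhelming infection already under way. Such protection generally needs a head start of hours, and your inoculum already brings roughly micrograms of its own lipopolysaccharide. I would not expect it to account for rescue, although a catalytically inactive enzyme would formally test the mechanism.

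After injection, some enzyme will be absorbed or degraded, and some bacteria will already have left the peritoneum. Still, 25 µg is roughly a million or more enzyme molecules per bacterium, acting catalytically in the same compartment after only 30 minutes, and absorbed enzyme can reach bacteria in the blood. Stripped cells go to phagocytes, which you know kill them readily. Any that escape can rebuild their capsules, which could cause an occasional late death.

You should see the PBS curve stay at 100%, the bacteria-only curve fall to zero within two days, and the treated curve stay high through day eight, with most or all mice surviving. Separation that large should be detectable by log-rank test with five mice per group.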